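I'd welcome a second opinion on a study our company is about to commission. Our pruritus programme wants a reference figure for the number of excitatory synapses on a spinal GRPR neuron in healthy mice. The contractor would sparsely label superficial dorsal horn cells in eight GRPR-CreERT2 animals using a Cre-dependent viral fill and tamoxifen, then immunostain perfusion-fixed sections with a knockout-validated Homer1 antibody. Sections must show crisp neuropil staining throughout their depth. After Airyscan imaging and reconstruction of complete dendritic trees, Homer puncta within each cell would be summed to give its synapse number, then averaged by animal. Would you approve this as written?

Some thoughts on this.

What would the contractor actually count? It would count detectable Homer1 puncta inside labelled cells. To call that a synapse number, I need representative cells, complete trees, and about one punctum for each excitatory synapse.

Are the cells a problem? Sparse induction may favour those with strong GRPR expression, but that seems a modest bias. Eight animals, averaged by animal, is reasonable. Complete reconstruction addresses truncated dendrites. Could the staining be spurious or shallow? Knockout validation and the depth requirement make both unlikely. Airyscan should also separate most neighbouring puncta and assign them to a sparse fill.

Does every excitatory synapse on these neurons carry detectable Homer1? Nothing here establishes that. Homer is a useful general marker in the dorsal horn. But it is a scaffold protein, and scaffold composition varies between synapses and cell types. A glutamatergic synapse can function with little of it. Good coverage across the neuropil need not mean good coverage on one small population.

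Would the controls expose such a gap? I don't see how. The knockout shows that the signal is Homer1, but says nothing about synapses without signal. Crisp neuropil staining comes mostly from other neurons. All eight mice could agree closely on a number that is too low. That matters because the product is an absolute reference figure.

I cannot say that GRPR cells have many such synapses, but I think an undercount is a real risk, so I would not approve this as written. I would first commission a small pilot on filled GRPR dendrites. It should identify synapses independently, using PSD-95 or AMPA receptor labelling opposite VGLUT boutons, and measure the fraction with Homer1. If nearly all have it, the study can proceed unchanged. Otherwise, the main count should use the combined markers.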